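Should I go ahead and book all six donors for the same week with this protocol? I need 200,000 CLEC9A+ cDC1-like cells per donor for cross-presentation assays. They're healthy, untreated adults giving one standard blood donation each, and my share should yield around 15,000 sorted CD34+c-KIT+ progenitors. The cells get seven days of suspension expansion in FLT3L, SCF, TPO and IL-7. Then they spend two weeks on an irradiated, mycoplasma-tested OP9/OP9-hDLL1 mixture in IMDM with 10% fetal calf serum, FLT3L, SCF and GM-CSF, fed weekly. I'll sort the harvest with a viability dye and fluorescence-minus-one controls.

A progenitor from untreated adult blood starts out rare and mostly quiescent, but a standard donation usually contains several hundred thousand CD34+ cells, so 15,000 is a credible share. After waiting through the gradient, enrichment and sort, the survivors enter a sensible expansion cocktail. They may take a few days to start dividing, and they generally expand less than cord blood cells, with considerable variation between donors.

On day seven, their descendants land on stroma that supplies the right signals. DLL1 favors cDC1 differentiation, FLT3L supports the lineage, and GM-CSF at a modest dose can help alongside Notch. Irradiation prevents feeder overgrowth, and mycoplasma has been addressed. Weekly feeding is reasonable at low density, though the feeders must stay attached and supportive for two weeks in your medium and serum. At harvest, the viability dye and fluorescence-minus-one controls should give a defensible CLEC9A gate. Nothing in that sequence is an obvious biological dead end.

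The uncertainty is how many cells reach the assay. You need about 13 recovered cDC1-like cells per starting progenitor. If harvesting, filtering, staining and sorting lose between a third and a half, the culture must produce 20 to 27. A tenfold expansion would then require two or three cDC1-like cells per expanded progenitor, while a threefold expansion would require seven to nine. The former is plausible and the latter demanding, and you give no measured yield that distinguishes them. Because the answer arrives only after three weeks, booking everyone together risks six identical shortfalls, with donors unable to give another unit for at least eight weeks.

Keep the protocol, but take one donor through to the final sort first and schedule the other five for about a month later. If you recover comfortably more than 200,000 live cells, enough to allow for a donor half as productive, run the five together unchanged. If the yield is marginal or short, use the measured output per progenitor to arrange a larger share of each donation or a smaller assay before they come in.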